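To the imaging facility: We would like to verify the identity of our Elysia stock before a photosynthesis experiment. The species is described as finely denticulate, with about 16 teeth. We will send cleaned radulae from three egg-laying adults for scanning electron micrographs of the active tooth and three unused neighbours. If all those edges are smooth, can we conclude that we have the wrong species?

Juvenile teeth might differ from a published description, but your animals are breeding adults.

Our concern is that a negative finding would come from one short stretch of a longer structure. Adjacent units can agree with each other while distant ones differ, so their agreement gives more confidence than it should. Your request leaves three quarters of each radula unseen, and could lead you to discard a correctly identified stock.

Elysia can have smooth and denticulate teeth in the same radula, including denticles on an old descending tooth when the active one lacks them. How commonly, and why, is unknown.

Please book time for both limbs, mounted side-on. We will photograph every accessible, fully formed edge, tilt those that appear smooth, and list each by position as denticulate, smooth or unscorable. Clear denticles anywhere would show that the animal produces them. Record a mixture as such, and since it would weaken this character as an identifier, confirm the stock by DNA and other anatomy.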